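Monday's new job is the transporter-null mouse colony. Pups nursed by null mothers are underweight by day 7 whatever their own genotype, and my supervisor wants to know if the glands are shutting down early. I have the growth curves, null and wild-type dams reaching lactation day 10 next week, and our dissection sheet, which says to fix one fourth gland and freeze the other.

Those growth curves reflect ten glands, yet the sheet samples just one pair. The pairs can regress separately, so I could get normal markers from #4 and throw away a badly involuted #3 with the carcass. I'll give both positions the full workup in every mother.

Before removing anything, I'll photograph all the pairs and write down which teats are in use and whether pups have died. Then I'll weigh #3 and #4, plus anything odd and its matching control. Tiny glands stay in, and nothing gets pooled. Left goes into fixative and right into liquid nitrogen, minus the muscle on #3 and the node in #4. If the sides look unequal, I'll divide each between the two.

Both positions need alveolar counts, nuclear density, β-casein, pSTAT3, pSTAT5 and cleaved caspase-3. I'm looking for lost alveoli together with more pSTAT3, more death and less pSTAT5 than in the same wild-type position. My n is the number of dams.

There is too little evidence to assume #3 always suffers first, so I'll test whether each dam's #3 minus #4 difference depends on genotype. A shrunken #3 would also send me to the suckling log, and to virgin and late-pregnant females to see whether it ever developed properly.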